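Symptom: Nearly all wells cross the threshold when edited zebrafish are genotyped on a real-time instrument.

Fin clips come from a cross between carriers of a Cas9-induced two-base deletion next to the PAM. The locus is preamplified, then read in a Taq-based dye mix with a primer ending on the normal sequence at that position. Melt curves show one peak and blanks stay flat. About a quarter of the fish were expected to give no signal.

Likely cause: Taq can extend the normal primer on the deletion allele at 1.5 mM MgCl₂, and real-time mixes often contain more. A single melt peak does not exclude this, so do not yet conclude that homozygotes died.

Remedy: Put wild type and a sequenced homozygote or cloned mutant allele on an annealing gradient that includes Tm +4 °C. On the same controls, titrate MgCl₂ at 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM, using magnesium-free buffer, dye, 200 µM dNTPs and constant template. Higher temperature may suffice in runs of 16–30 cycles, while a narrow range near 0.8–1.0 mM can suppress mutants for 40–45. Adopt a setting at which wild type rises in three replicates and mutant traces remain flat. If none is reproducible, try a mismatch-discriminating Taq in its own buffer.

Verification: Outcomes vary among laboratories, so confirm performance on your instrument, including a control with roughly 1% wild type. Rerun the fish under both original and selective conditions, and sequence those that preamplify but give no selective signal.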